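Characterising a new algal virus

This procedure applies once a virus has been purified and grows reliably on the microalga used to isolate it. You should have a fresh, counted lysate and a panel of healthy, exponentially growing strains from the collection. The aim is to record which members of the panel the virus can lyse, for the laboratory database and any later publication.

Detectable lysis depends on assay format. Strains unaffected in liquid may clear in agarose, and occasionally the reverse occurs.

1. Run every strain both ways with matching lysate, starters, light and temperature. Neither extra flasks nor agreement on the isolation host will expose missed hosts.
2. Spot duplicate 3 µl drops onto cells embedded in 0.15% agarose. At seven days, record strong, small or turbid, or absent clearing, so weak responses are preserved.
3. Mix 10^6 cells and 10^7 particles per ml of liquid. Track infected/control fluorescence throughout fifteen days, because lysis can be slow or transient.
4. Calculate ln(final/initial particle concentration), since production can occur without collapse. Verify rises by titration on the isolation host against a cell-free control.
5. Repeat disagreements with serial dilutions. Discrete plaques distinguish propagation from clearing by concentrated lysate.
6. Include reference viruses, because published patterns may no longer hold.
7. Enter both lysis results and production separately. Call reproducible conflicts "assay-dependent" and double negatives "no detected lysis."

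For strains that cannot grow in agarose, vary the liquid dose and limit conclusions to liquid.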